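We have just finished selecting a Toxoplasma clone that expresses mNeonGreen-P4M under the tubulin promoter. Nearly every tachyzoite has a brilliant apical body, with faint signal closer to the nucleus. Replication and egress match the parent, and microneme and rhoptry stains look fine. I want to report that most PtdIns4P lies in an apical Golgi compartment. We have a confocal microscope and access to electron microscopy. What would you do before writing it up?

I would first find out whether your probe made that body. High levels of P4M can cause dense granule cargo to accumulate in a knot of small post-Golgi vesicles. Everything you have checked can remain normal when this happens.

1. Put your clone, its parent and a non-binding P4M K568A control through the same GRA3 stain. Count dispersed, clustered and absent granule patterns without looking at the probe, taking 50 or more vacuoles per line in each of three replicates. This is the decisive comparison. Frequent clusters in your clone alone mean induction, whereas losing the mutant's green spot only shows that binding is required.
2. Add TgSORTLR to mark the trans-Golgi. An induced body correlates closely with GRA3 and poorly with TgSORTLR.
3. Analyse dividing cells separately, because P4M relocates to the Golgi early in division and leaves the cargo behind.
4. Quantify GRA3 secretion with unchanged acquisition settings. Subtract mean parasite nuclear intensity from mean vacuole membrane intensity and multiply by membrane area. Divide this by the whole vacuole's background-subtracted mean intensity times its area. A drop of around half fits the artefact.
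5. Use electron microscopy to look for vesicles near 150 nm across. Normal granules are nearer 250 nm.
6. Make the actual map with GOLPH3, which binds far more weakly, and avoid tandem domains. Bin by total fluorescence and keep only bins with parental-looking GRA3.
7. If you need a stable P4M line, add an auxin degron and select with the probe suppressed. Allow about five hours without auxin for clusters to form and a day with it for them to clear.

Report the pools visible with cargo undisturbed, and drop "most", since these probes cannot establish proportions. If the body is induced, say so. Lipid sequestration is the likely cause but remains an inference, and nobody should assume the cluster represents a normal intermediate.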